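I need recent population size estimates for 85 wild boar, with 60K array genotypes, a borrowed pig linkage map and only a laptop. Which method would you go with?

I'd use GONE, or its successor GONE2. It estimates recent effective population size from linkage disequilibrium, accepts unphased array genotypes and runs on a laptop, most easily under Linux. Your 85 animals are a reasonable sample, and the pig map is a fair approximation. Expect useful information over roughly the last 100 generations, with little weight on the latest few.

Keep the autosomes, remove animals and SNPs with more than about 5 percent missing data, and make sure the markers and map use the same assembly. Don't prune for LD, since that is the signal, and skip additional allele frequency filtering. Remove duplicates, but thin relatives only if sampling favoured them, as happens when whole sounders are shot together. Many western European boar have 36 chromosomes because pig chromosomes 15 and 17 are fused, so check whether omitting those two matters.

Run PCA and ADMIXTURE first, ideally with public domestic pig genotypes. Population mixture and pig ancestry are your biggest risks because they can produce a false recent crash. Exclude clear hybrids and analyse distinct populations separately if each retains about 30 or more animals.

In GONE, start with unknown phase, the default 40 replicates and hc at 0.05, then repeat at 0.01. A sharp drop that disappears suggests structure or migration. Those replicates don't give true confidence intervals, so assess stability by leaving out chromosomes and subsampling animals. Rescale the map by 20 percent either way to see how much borrowing it matters, and state your generation time when converting to years.

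For a single contemporary figure, use currentNe or the LD method in NeEstimator, the latter with pairs on different chromosomes and a 0.05 allele frequency cutoff. That is also the better fallback if your sample splits into small groups. I'd reserve IBDNe for hundreds of animals with denser markers. Whichever you report, label it as effective size, which is usually well below the number of boar present.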